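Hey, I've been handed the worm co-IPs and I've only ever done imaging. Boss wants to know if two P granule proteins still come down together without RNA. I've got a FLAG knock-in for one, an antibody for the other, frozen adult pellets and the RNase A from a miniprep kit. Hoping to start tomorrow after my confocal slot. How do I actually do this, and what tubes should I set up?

Do a FLAG IP with and without RNase, then blot for the partner. Set up four tubes: knock-in and untagged N2, each with and without RNase. Use the kit's concentrated RNase vial, checking its concentration, rather than the resuspension buffer. Allow five hours.

Grind about 0.5 mL of worms per strain in liquid nitrogen. Thaw into 1.5 mL of cold 50 mM HEPES pH 7.5, 150 mM NaCl, 1 mM MgCl2, 10% glycerol and 0.5% NP-40 with protease inhibitors. Spin cold at 16,000 g for 15 minutes and split the supernatant, avoiding the fat.

Give one half 100 µg/mL RNase A and the other RNase inhibitor. Leave both at room temperature for 30 minutes, spin again and save 5% as input. Rotate each with 20 µL of anti-FLAG magnetic beads for two hours at 4°C, keeping the unbound liquid. Wash four times, elute in nonreducing sample buffer at 70°C for ten minutes, then add DTT to the eluate. Blot inputs and eluates for both proteins.

Extract RNA from the unbound liquid and check digestion on a gel. If the partner disappears while the bait holds steady, the association needs RNA. If it stays, don't call it RNA independent yet, because granule proteins can shield RNA. Repeat the RNase A digest at 450 and 600 mM NaCl, which may loosen the particles, with a no-RNase tube at each to check that salt alone doesn't remove the partner. Also try RNase I or Benzonase in your normal buffer, and check the beads for a known target by RT-qPCR.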